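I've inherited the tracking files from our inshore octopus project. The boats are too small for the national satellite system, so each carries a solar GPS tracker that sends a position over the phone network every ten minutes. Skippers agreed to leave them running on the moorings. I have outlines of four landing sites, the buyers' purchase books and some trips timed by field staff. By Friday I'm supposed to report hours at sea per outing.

My first thought is to cut at the outlines, but that assumes a position from every visit. A tracker that goes dead overnight could fuse two outings into one. I'll remove impossible jumps and tabulate gaps near the sites. If they are common, flags alone would leave me without those durations.

Each site needs its own zone, small enough to exclude fishing grounds. For each gap I'll work out spare time = gap − (d1 + d2)/v, with d1 and d2 the distances to the site before and after, and v the cruising speed. A boat that fades out heading home and reappears heading away, with time to unload, gets a split. The purchase books should corroborate it, provided the boat could have reached that buyer's site.

I'll put arrival d1/v after the last fix and departure d2/v before the next. Using the midpoint would count the night on the mooring as fishing.

I can't assume thresholds from larger vessels transfer, so I'll tune them by site against staff-timed trips, then inspect the longest outings for remaining merges.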